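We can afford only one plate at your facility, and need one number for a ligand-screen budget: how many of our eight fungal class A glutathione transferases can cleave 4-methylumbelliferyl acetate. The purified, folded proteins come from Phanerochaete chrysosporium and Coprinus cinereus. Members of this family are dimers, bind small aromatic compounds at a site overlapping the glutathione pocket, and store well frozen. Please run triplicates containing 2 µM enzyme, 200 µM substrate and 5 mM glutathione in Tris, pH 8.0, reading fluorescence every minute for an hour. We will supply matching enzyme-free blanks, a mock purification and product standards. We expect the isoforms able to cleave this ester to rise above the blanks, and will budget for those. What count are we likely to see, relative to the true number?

Your count will match the true number only if every capable isoform is active in this mixture and no incapable one appears to be.

False positives seem well covered. The mock purification should reveal host esterases carried through the procedure, and the blanks account for cleavage by buffer and glutathione. Your proteins are folded and the family tolerates freezing, so storage is an unlikely source of false negatives. Detection should also be adequate, since the product fluoresces well at pH 8.0 and just one turnover per enzyme would release 2 µM.

The glutathione needs more thought. It is natural to include it as the co-substrate, but you say that these proteins bind small aromatic compounds at a site overlapping the glutathione pocket. Your ester is a small aromatic compound, and its hydrolysis need not involve glutathione at all. If it is cleaved at that site, glutathione would act as a competitor, present in 25-fold excess over the substrate. Assuming a dissociation constant of 0.1 mM for illustration, 5 mM glutathione would weaken apparent ester binding about fiftyfold. Unless the ester binds very tightly, a capable enzyme could lose most of its activity.

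Glutathione thiolate also attacks activated esters directly at this pH, so that weakened signal would sit on a raised background. Matching blanks can subtract the background, but they cannot restore inhibited activity, and none of your controls would distinguish an inhibited enzyme from an inactive one.

Simply leaving glutathione out would carry the opposite risk, because some isoforms may need it to accept the acetyl group. Fortunately, both conditions fit on one 96-well plate. Eight enzymes in triplicate under two conditions take 48 wells, and the corresponding blanks and mocks take 12, leaving 36 for standards.

I therefore expect the plate as specified to undercount, possibly giving zero even if several isoforms can cleave the ester, although the size of the shortfall cannot be predicted. We should run your one plate both with and without 5 mM glutathione, and you should budget for every isoform whose initial rate clearly exceeds its matching blank and mock in either condition.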